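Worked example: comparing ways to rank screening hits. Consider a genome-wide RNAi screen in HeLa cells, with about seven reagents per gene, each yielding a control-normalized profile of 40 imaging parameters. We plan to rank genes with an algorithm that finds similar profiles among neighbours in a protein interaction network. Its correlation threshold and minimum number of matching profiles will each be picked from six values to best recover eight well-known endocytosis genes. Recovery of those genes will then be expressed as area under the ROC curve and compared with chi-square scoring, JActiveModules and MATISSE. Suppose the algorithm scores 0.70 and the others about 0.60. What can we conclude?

Let's start with what the eight genes are doing. We try six thresholds against six minimum counts, keep whichever of the 36 combinations recovers those genes best, and then use the same genes to grade it. The competitors, as described, get no such choice. Some of our lead could therefore be luck that we selected.

Could that be worth 0.10? The AUC is essentially the average percentile rank of our eight positives, so thousands of background genes do little to steady it. Its standard error is roughly the square root of 1/(12 × 8), or 0.10. Indeed, one gene moving from the tenth to the ninetieth percentile supplies the entire gap.

Two settings sound harmless, and neighbouring combinations will give correlated rankings, so we don't have 36 independent tries. But suppose they amount to five or ten, with chance differences of about 0.05 in AUC. Picking the best then adds roughly 0.06 to 0.08. That is only a rough estimate, but it is most of our advantage. Thresholds can also move a gene abruptly into or out of a module, making large jumps plausible.

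We should also ask whether famous endocytosis genes simply have more recorded neighbours, and hence more chances to match. That could help us against chi-square scoring, although it explains less against JActiveModules and MATISSE if they use the same network. Shuffling profiles among genes and repeating the whole procedure, tuning included, would show what connectivity and selection achieve alone.

So we cannot conclude that the algorithm ranks hits better. The 0.70 is a training score, and on new genes we should expect it to fall, quite possibly to the level of the others. We should freeze the settings and evaluate on a separate, much larger set of endocytosis genes, giving each competitor equal tuning. Leaving out one gene at a time and retuning would reduce the bias, but eight genes would still be too few to resolve this gap.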